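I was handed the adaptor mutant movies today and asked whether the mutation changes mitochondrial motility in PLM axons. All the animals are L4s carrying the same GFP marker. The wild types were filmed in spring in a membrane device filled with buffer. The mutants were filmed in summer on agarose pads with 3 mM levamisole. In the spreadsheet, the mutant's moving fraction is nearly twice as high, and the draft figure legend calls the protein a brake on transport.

Only the mutants got levamisole. That dose can by itself about double the moving fraction, which is the size of our supposed phenotype. A test between these two columns cannot separate genotype from drug. I'll look at anterograde speed too, because levamisole lowers it even while more mitochondria move.

What I most need is both genotypes filmed drug-free in the device, at one pressure, over the same stretch of axon and for the same duration. At three frames per second, I'll call a mitochondrion moving if it covers at least 0.6 μm over five frames, provided stationary jitter stays below that. Each worm gives me one value, movers over total.

To understand the old data, I'll add wild types with levamisole on pads and with levamisole in the device. About 15 animals per group is a sensible start, analyzed by ANOVA with corrected pairwise comparisons. If both drugged groups sit equally high, the drug is responsible for that rise.

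I won't just halve the mutant values. The evidence for that factor is narrow, and mutants might respond differently.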